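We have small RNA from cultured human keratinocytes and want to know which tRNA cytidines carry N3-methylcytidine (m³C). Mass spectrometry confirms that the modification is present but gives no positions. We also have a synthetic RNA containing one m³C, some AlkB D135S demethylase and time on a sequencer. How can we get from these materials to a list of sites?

Copy the RNA with ProtoScript II in its supplied buffer, with 1 mM dNTPs and 10 mM DTT, for one hour at 42 °C. This choice follows from how reads arise.

Suppose N polymerases reach an m³C. A fraction b continue past it, and a fraction m of those have inserted a wrong base. Mutated read-through reads then number Nbm, so:

bm = mutated read-through reads / all reads reaching the site, including stops.

Both factors depend on the particular pairing of enzyme and modification. Neither can be deduced from general fidelity or m¹A bypass, the usual reasons for choosing HIV-1 RT or RT-1306. ProtoScript II, although derived from M-MuLV, passes m³C readily and miscopies it often. Its advantage rests on one sequence context and may depend on buffer, so measure bm on your synthetic RNA. Ligating the second adapter to the cDNA keeps stops countable.

Removing the methyl group restores pairing, so true mismatches should fade after demethylation. Hence AlkB sensitivity = 1 − (treated rate / untreated rate), where each rate is non-C calls divided by coverage. Begin calling candidates at 20 reads, 20% mutation and 50% sensitivity.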